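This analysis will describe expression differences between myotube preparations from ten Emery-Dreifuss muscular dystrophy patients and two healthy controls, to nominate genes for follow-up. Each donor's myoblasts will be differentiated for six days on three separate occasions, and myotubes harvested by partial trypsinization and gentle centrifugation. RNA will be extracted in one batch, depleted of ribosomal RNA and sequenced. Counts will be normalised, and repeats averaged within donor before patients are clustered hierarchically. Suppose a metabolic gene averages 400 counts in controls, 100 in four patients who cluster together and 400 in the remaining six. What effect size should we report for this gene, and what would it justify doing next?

The donor is the unit of analysis, so averaging the three differentiations leaves ten patient values and two control values. Pooling the patients gives a mean of 280 counts, which is 0.70 of control, or a log2 fold change of about −0.5. That figure describes none of them well, because four sit at a quarter of the control level and six are unchanged.

Two controls give a thin estimate of normal variation, so we should ask whether 400 could be an unusually high baseline. Six patients independently sit at that same level, however, and the four are fourfold below them too. Counting noise at 100 reads is roughly 10%, far smaller than this gap. Because the cluster is drawn from the same expression data, we will treat the contrast as descriptive and attach no confirmatory P value, which is sufficient for nominating genes.

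We will show every donor's value and report a fourfold reduction (log2 fold change of −2) in a cluster of four of the ten patients, with no change in the other six and the pooled ratio of 0.70 given for context. This justifies nominating the gene as a candidate subgroup marker, confirming it by quantitative PCR and protein measurement in fresh differentiations with additional donors, and asking whether low expression tracks genotype, clinical features or myotube maturity.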